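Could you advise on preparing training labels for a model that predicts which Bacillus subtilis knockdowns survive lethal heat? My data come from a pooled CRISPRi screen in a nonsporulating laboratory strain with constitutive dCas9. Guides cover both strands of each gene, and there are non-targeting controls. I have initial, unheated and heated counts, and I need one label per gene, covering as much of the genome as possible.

Most people would keep only the strong, coding-strand guides, but for ribosomal genes these vanish before heating, so your model would miss a likely protective class. Template-strand guides persist and mildly repress these dosage-sensitive genes.

Where essential genes have lost their strong guides, average log2(heated/unheated) frequencies over template-strand guides alone, relative to non-targeting controls. Flag those labels as partial knockdowns, and code flat ones as unknown. Expect ribosomal genes to shift positively together. Heat is an extrapolation from antibiotics, so plot that class and confirm with colony counts before training.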